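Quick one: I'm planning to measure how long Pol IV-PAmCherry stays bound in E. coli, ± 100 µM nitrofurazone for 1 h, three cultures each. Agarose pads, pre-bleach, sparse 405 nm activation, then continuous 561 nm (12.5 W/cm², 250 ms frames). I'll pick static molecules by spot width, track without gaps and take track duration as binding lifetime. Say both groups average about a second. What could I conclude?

The obvious reading is that Pol IV stays bound for about a second regardless of nitrofurazone. But a track also ends when PAmCherry bleaches or blinks, and without gap closing, one dark frame is enough. Under continuous illumination, that can easily happen within your four or so frames. Sharing the label doesn't rescue the comparison, because a common ceiling hides differences: with signal loss after roughly one second, true lifetimes of 5 and 20 seconds would give about 0.83 and 0.95 seconds.

So you could conclude only that these molecules stay bound for roughly a second or longer. Measure signal loss in fixed cells at identical settings, then vary the dark interval between exposures to separate bleaching from unbinding.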